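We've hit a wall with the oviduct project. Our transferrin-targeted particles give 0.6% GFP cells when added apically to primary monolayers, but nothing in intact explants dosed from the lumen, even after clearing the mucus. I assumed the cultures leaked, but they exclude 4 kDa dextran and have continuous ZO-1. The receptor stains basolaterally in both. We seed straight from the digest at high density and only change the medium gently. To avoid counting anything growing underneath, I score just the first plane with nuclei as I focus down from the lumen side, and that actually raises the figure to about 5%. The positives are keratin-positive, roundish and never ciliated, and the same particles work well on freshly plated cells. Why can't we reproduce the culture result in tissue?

Your positives are probably stray epithelial cells sitting on top of the monolayer, left from the digest or extruded later. Unpolarised, they can expose transferrin receptor, while the sealed sheet and the explant keep it basolateral. Gentle feeding retains them, barrier tests miss them, and scoring the top plane enriches for them.

- Replace top-plane scoring with confocal side views, counting cells within and above the ZO-1 belt separately.
- Wash sister inserts firmly before dosing, confirming the barrier survives. The signal should fall. In future, strain the digest and rinse after attachment.
- Check undosed inserts, earlier time points and apical washes. Positives appearing within the sheet first, then above it, suggest real entry followed by extrusion.
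- Dose after EGTA opens the junctions, including in explants. A rise supports receptor access as the limit.

If positives are or start out integrated, test receptor dependence with excess free transferrin. Otherwise, trust the explant, and switch to an apical target or basolateral delivery.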